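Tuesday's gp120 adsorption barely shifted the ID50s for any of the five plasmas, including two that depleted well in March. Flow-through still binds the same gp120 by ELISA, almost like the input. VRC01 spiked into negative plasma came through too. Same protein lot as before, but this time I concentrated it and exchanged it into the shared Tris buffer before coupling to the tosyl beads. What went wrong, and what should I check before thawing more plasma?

The Tris is almost certainly responsible. Its primary amine competes with protein for tosyl groups, so little gp120 coupled. The failed VRC01 control and unchanged ELISA both point to the beads.

Before thawing plasma, check these in order:

- Stain Tuesday's beads with VRC01 and HIV-positive IgG, alongside blank beads and March beads if available. No signal with either means little gp120 is attached. Polyclonal binding without VRC01 binding suggests damaged protein.
- Measure the concentrated stock by A280 and compare its VRC01 binding with untouched stock, since concentration can cause loss or aggregation. Abundant gp120 in any saved coupling supernatant confirms failed coupling.

Start again with fresh beads, because the old ones are quenched. Use untouched amine-free protein, or desalt twice into 0.1 M sodium phosphate, pH 7.4. For M-280 beads, couple about 20 micrograms per milligram with 1.2 M ammonium sulfate, rotating overnight at 37°C, then block with BSA and wash. Tris is fine after coupling.

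Proceed once the beads remove over 90% of spiked VRC01 and blank beads leave it behind, then run one March responder first. If coupling still fails, try a new bead lot or biotinylated gp120 on streptavidin beads. Tuesday's flow-throughs, if kept cold or frozen, are essentially undepleted and make good pilot material.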